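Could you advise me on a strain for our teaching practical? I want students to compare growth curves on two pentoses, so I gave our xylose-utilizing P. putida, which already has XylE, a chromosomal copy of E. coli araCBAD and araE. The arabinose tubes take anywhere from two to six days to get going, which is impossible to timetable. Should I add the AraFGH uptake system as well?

Test for a harmful part first, because such scattered starts suggest mutant takeover. In P. taiwanensis with a XylE-containing xylose module, araCBAD alone works well, while even single-copy araE under its native promoter impairs growth. Reports from other labs are mixed, so check your host. Rebuild the unevolved parent with only araCBAD and its divergent promoters. Retest colonies from separate late tubes, then sequence the prompt growers, looking for recurring araE stops or frameshifts. If your rebuild matches those isolates in both lag and growth rate, give it to the class.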